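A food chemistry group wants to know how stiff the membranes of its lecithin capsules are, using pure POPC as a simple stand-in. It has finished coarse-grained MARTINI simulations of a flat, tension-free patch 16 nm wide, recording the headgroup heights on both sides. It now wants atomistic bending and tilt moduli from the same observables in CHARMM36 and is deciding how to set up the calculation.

The natural first move is to convert the existing patch to atoms and run until the averages settle. Following the signal back to its source shows why that may fail.

Thermal energy excites bending and lipid tilt, with moduli κ and κθ. For area-normalized Fourier amplitudes in a square of side L, equipartition gives a height variance of (kT/L²)[1/(κq⁴) + 1/(κθq²)].

Both leaflets follow long ripples, so their cross-spectrum, C(q) = Re⟨h₊(q)h₋(q)*⟩, equals this variance at small q. Shorter ripples are less well shared. Representing that loss to leading order with a decoupling wavevector qd yields

L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴],

which should be used only for q < 0.9qd.

Three unknowns demand four or more distinct magnitudes. A periodic square allows q = (2π/L)√(i² + j²) with integer i and j, and the fourth nonzero magnitude is 2π√5/L. Hence L must exceed about 15.6/qd as a bare minimum. The lipid count, 2L²/a for area per lipid a, consequently grows as 1/qd². Run length appears nowhere in this condition.

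The force field does appear, through qd. For DPPC, its value is around 1.1 nm⁻¹ under MARTINI and 0.82 nm⁻¹ under CHARMM36, so a 16 nm patch passes in the first and fails in the second. In practice, atomistic DPPC needs at least 1,500 lipids, and nearing 5% precision takes about 1,800 with sampling on the order of a microsecond.

Those figures come from one lipid and need checking for POPC. Start near 24 nm at zero tension, and allow for much slower undulations than in MARTINI. Transform the two phosphorus surfaces, form C(q), and fit κ, κθ and qd together. Redraw the window from the fitted qd, widening the patch if it holds fewer than four magnitudes.

Finish by estimating errors from symmetry-equivalent wavevectors and alternative fitting ranges. If qd falls near √(κθ/κ), expect it to be hard to separate from κθ.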